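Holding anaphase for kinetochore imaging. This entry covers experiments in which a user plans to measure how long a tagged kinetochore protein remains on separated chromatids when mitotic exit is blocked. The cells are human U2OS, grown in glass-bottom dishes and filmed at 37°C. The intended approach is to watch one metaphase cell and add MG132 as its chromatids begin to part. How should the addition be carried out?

Dose at onset, as intended. That timing fails in Drosophila S2 cells at 25°C, where the first thing to try is dosing in metaphase and selecting cells that enter anaphase 30–60 minutes later. In U2OS cells at 37°C, onset dosing gives hours of arrest, so no long lead time is needed.

1. Have warm MG132 solution ready before choosing a cell, because there will be no time to prepare it once anaphase starts.
2. Image the metaphase cell frequently, so that you catch the first sign of separation.
3. Add MG132 to a final 20 µM at onset. Addition 1–2 minutes beforehand also works.
4. Record the times of addition and onset, and exclude late additions. Drug given just 1–2 minutes after onset leaves anaphase duration unchanged.
5. Film a vehicle dish, since arrest is judged by chromatids remaining separated and condensed long after controls exit.
6. Review the full recording, because held cells can revert to a metaphase-like state. Measure kinetochore signal over the frames in which the chromatids remain apart.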